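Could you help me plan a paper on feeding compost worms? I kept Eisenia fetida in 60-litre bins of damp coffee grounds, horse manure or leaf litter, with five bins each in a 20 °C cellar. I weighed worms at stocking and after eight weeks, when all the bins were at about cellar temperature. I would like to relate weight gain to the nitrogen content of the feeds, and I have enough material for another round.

Use that round to find out how warm the bins get. Damp organic matter in that volume can start composting, with each material heating at a different time. A bin that was too hot in week one may be perfectly cool by week eight. Nitrogen-rich feeds often heat readily, so your correlation could mix nourishment with temperature.

1. Probe every bin's centre at least daily from filling. Record pH, edge temperature and whether worms have retreated outwards.
2. Weigh samples frequently, daily if handling allows. Percentage growth per day is 100 × ln(new weight / previous weight) / days between weighings.
3. Overlay growth and temperature, looking for setbacks around peaks, and count surviving worms.
4. If the temperature curves agree throughout, proceed with your nitrogen analysis.
5. Otherwise, run each feed with and without cooling, keeping ration, moisture and stocking unchanged. Verify that cooled bins track together. Heat is implicated if the weight differences diminish.

I cannot predict your peaks, because depth and aeration matter. For the existing round, say that earlier temperatures went unrecorded and either explanation remains open.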